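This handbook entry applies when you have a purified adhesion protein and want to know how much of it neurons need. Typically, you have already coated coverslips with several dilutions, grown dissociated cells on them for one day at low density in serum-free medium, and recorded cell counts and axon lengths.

1. Use glass with hexagonal gold nanodot arrays, because spacing sets the dose. At one protein per dot, molecules/µm² = 1.155 × 10⁶/d², with spacing d in nanometers.
2. Passivate between dots with polyethylene glycol (PEG). This matters most, since cells apparently shed enough protein onto ordinary glass to mask a coating, even in these cultures.
3. Tether the protein by a membrane-proximal His tag through nickel-loaded thiol-nitrilotriacetic acid, which fixes its orientation.
4. Measure your own background on bare glass, since findings differ between laboratories. Confirm that PEG alone stays cell-free.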